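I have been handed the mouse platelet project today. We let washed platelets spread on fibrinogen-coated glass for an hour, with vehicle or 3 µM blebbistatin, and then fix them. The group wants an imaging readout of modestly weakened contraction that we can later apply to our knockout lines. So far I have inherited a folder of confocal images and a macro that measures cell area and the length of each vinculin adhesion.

That macro will probably miss it, because mild myosin inhibition loosens molecular packing while barely changing adhesion length. I need super-resolution measurements of what is inside the structures. With STORM and DBSCAN, I will measure vinculin nanocluster area and density (localisations divided by area), expecting larger, sparser clusters. With STED, I will measure background-subtracted phalloidin intensity per bundle width and median myosin IIA cluster intensity, expecting both to drop. Staining and settings must match between conditions. The evidence is thin, and mice and knockouts need their own validation, so I will check force on microposts.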